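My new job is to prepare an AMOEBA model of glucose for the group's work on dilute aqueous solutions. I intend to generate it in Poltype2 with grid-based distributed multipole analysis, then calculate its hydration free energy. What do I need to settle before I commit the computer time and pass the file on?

Above all, I need the hydroxyl oxygen quadrupoles at 100% of their gas-phase values. If I simply accept the output, they will be at 70%, which sacrifices around 5–7 kcal/mol of favourable hydration. At full strength, the model comes within roughly 1 kcal/mol of the widely quoted −25.5.

I'll compare the file with the unscaled multipoles first, so that I don't correct it twice. If the factor is there, I'll divide every quadrupole component on those oxygens by 0.7 and save a second copy.

Then I'll run β-glucose with both copies and one protocol. A default result around −25 would persuade me to leave things alone, as would an unscaled result several kcal/mol too negative. I am trusting the reference here, and the competing estimate of about −18 would point me towards scaling.

Full quadrupoles make concentrated glucose even more sluggish, so the file header will tell colleagues to test diffusion against experiment beyond 0.5 mol/kg. If my two answers are close to −20.5 and −26, the group gets the unscaled copy.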